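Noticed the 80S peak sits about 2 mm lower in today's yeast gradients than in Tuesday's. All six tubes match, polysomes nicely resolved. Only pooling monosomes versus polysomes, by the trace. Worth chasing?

No, go ahead and pool. A 2 mm shift shared by all six tubes, with well resolved polysomes, is ordinary variation between runs. It most likely reflects a slightly different batch of gradients, fill height, or spin time or temperature. Since you're cutting by the trace, the absolute position doesn't affect what goes into each pool.

A few things will keep the two days comparable:

- Set the boundaries from each tube's own trace instead of reusing Tuesday's fraction numbers. Take monosomes from the dip between 60S and 80S to the dip before the disome, and start polysomes at the same landmark you used on Tuesday.
- Allow for the delay between the UV cell and the outlet, as usual.
- If a fraction straddles the monosome and disome peaks, treat it the same way in every sample, leaving it out if purity matters more than yield.

It would only deserve attention if the peaks kept moving further with each run, or the heavy polysomes you want began running off the bottom. In that case, make fresh sucrose solutions and check the run settings first. For closer overlays in a figure, align the traces on the 80S peak, and next time let the gradients sit in the cold for the same length of time before loading.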